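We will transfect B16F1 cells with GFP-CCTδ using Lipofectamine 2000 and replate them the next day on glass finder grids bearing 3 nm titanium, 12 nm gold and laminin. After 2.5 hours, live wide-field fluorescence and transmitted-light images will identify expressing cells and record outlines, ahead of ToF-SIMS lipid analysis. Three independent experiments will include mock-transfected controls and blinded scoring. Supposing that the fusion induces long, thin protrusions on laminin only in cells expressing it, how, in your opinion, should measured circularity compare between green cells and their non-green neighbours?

I start with what circularity responds to: it is 4π times area divided by perimeter squared. Long, thin protrusions add a lot of perimeter and little area, so doubling the perimeter at nearly constant area would cut the value to about a quarter.

Could the coating hide this? I have only 15 nm of metal, which is semitransparent and should cost roughly half the light on each pass. Quenching is confined to within tens of nanometres of the gold, whereas most cytoplasmic GFP lies much farther away. I might misclassify a few dim cells, which would narrow the difference, but clear expressers should remain obvious. The cells attach to laminin, on which B16F1 spread well within 2.5 hours, and both groups share that surface.

I also wonder whether the imaging could manufacture a difference. Tracing green cells by fluorescence and their neighbours by transmitted light could reveal fine processes unequally, so I would take every outline from transmitted light. The finest tips might be missed, but long protrusions should still register. If the fusion did nothing, I would expect green, non-green and mock cells to overlap, with the usual broad lamellipodia. Transfection stress would tend to round cells up, which works against the predicted change.

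I therefore expect green cells to have clearly lower circularity than their non-green neighbours, which should resemble the mock controls. The distributions will probably overlap somewhat because expression and spreading vary, but the coating should not obscure the shift.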